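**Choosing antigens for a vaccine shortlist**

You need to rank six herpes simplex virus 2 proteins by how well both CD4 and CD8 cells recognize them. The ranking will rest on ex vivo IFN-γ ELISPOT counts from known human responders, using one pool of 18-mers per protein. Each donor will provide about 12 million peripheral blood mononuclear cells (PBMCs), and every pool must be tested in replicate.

**What can go wrong:** Splitting the sample for two depletions leaves twelve wells per subset at 500,000 starting PBMCs each, with no room for controls after duplicates. A shared peptide dose can also distort the shortlist. CD8 responses weaken or disappear at 0.33 µg/ml, whereas CD4 counts drop at 3.3 µg/ml.

**What to do:** Separate the whole sample once with M-450 anti-CD8 Dynabeads, giving 24 wells per subset. Plate the twice-washed bound cells with their beads at 3.3 µg/ml per peptide. Their counts approximate those of CD4-depleted PBMCs. Plate the unbound cells at 0.33 µg/ml for CD4 responses. Avoid anti-CD4 selection, which would understate CD4 recognition.

**When to check first:** Equivalence covers known responses to this virus with these beads. If borderline responses could decide the shortlist, compare bound and CD4-depleted cells from equal inputs in two or three responders, including a weak one. Revert to two depletions if counts differ beyond replicate scatter or DMSO background is high. Otherwise, use both fractions and rank on spots per 500,000 starting PBMCs.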